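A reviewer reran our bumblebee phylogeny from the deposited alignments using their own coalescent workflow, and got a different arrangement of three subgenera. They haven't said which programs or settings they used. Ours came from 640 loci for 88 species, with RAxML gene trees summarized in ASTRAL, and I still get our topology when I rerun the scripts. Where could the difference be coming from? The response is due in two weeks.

Most likely their gene trees differ from yours, and the branch separating those subgenera is short enough for that to tip the result. Rerunning your scripts shows that the result is repeatable, but not that it survives other reasonable choices. Ask the editor today for the reviewer's tree, programs and settings, and work through these in the meantime.

1. They may have estimated or treated the gene trees differently. Rerun ASTRAL with branches under 10 and 30 percent bootstrap collapsed, try weighted ASTRAL, and rebuild the gene trees in IQ-TREE with model selection. Start the rebuild now, as it is the slowest step.
2. They may have used another kind of method. ASTRID and SVDquartets can disagree with ASTRAL at short branches, so run both.
3. They may have filtered the data. Repeat without fragmentary sequences and with only the more informative half of the loci.
4. The deposit may differ from your working files. Download it and compare locus counts, labels and trimming, and correct it if necessary.

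The quickest diagnostic is to score your existing tree in ASTRAL-III with -q and -t 2, which gives quartet support for all three resolutions of that branch. If each is near a third, small workflow changes can flip it and neither of you need have made a mistake. If yours is well ahead, look harder at the deposit and filtering. If two are well above the third, consider introgression or a bias such as GC content, which you can probe with D statistics and by dropping the most compositionally uneven loci.

You don't need to reproduce their exact tree to respond. Give the topology and support from each analysis in a supplementary table. If your arrangement holds throughout, keep it and show that evidence. If it flips, present the three subgenera as unresolved, thank the reviewer, and state which conclusions, if any, depend on their order.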